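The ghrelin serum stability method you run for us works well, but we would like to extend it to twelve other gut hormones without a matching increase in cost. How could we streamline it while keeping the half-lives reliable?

I would incubate each hormone separately, then pool the quenched samples by time point and measure three or four hormones per LC-MS run. That cuts injections by up to three quarters without the peptides competing for serum proteases. Pooling does dilute each one, so we would first confirm that we can still quantify about 10% of its starting concentration.

The other savings I would make are these:

- Run a single pilot at 0, 15, 60 and 240 minutes and 24 hours, then group the hormones as fast, medium or slow. Each group gets six time points spanning two to three half-lives.
- Use low-binding 96-well plates, aliquots of about 25 µL and one acidified organic quench, which saves serum and handling.
- Measure peak area ratios against time zero. Half-lives only need relative concentrations, so a linearity check can replace full calibration curves in every batch.
- Share one internal standard per group, buying labelled versions only where precision is poor.

I would keep three independent incubations, a single serum lot and ghrelin as the reference in every batch. Each hormone also needs a one-off check of recovery and ion suppression, plus a serum-free control so that sticking to plastic isn't mistaken for degradation. Larger peptides can precipitate with the serum proteins, so a few may need a different quench or solid-phase extraction.

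The method must also distinguish each parent from its nearest products. GLP-1, GIP and PYY all lose two residues to DPP-4, which changes their activity but may barely shift retention. Any inhibitor used to protect ghrelin must stay out of the incubations.

Hormones containing methionine, such as GIP and motilin, may also oxidize, which can be mistaken for cleavage. We would scan the pilot samples for full-length forms at +16 and +32 Da. Where these are appreciable, we would monitor them in every sample, since the serum-free control may oxidize differently. Adding their areas to the parent's gives the cleavage half-life without extra injections. We would report the oxidized fraction separately, as it may be less active.

If you only need a ranking, incubating several hormones together at 1 µM or less is cheaper still, provided a few half-lives match separate incubations within about 20%. Otherwise, I would start with four hormones, compare pooled and individual results, and then add the remaining eight.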